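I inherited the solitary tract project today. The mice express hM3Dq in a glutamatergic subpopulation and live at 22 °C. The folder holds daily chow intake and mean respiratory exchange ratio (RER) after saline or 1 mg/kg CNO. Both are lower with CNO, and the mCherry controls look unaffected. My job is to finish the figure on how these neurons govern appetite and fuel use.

I can't label this appetite control yet. That much stimulation could make the mice nearly torpid, pulling both measures down, and the mCherry animals would still look normal.

I'll repeat with saline and 0.03, 0.1, 0.3 and 1 mg/kg, collecting hourly energy expenditure plus thermal images at 0, 2 and 24 hours. The figure will use the lowest dose that reduces eating without cooling the mice or slowing their metabolism, with stronger doses shown separately. Until then, my legend must give the dose and say that torpor-like suppression remains possible.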